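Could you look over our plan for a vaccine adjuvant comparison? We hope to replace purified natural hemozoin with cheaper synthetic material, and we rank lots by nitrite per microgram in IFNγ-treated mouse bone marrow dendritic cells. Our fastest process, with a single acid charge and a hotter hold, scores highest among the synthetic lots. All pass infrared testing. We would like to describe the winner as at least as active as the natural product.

Your winner may consist of aggregated nanocrystals. In a mouse macrophage line, these approximately triple IFNγ-induced nitrite, while parasite-sized crystals double it at equal mass. Dendritic cells may differ.

Size every lot by electron microscopy and powder diffraction, because infrared cannot. Prepare a uniform, sharply diffracting 0.8–1.0 µm reference through gradual, stirred acidification and unstirred annealing at 70°C.

Then test winner, reference and natural pigment together, matching heme doses. Beating other synthetics doesn't establish your claim, since natural pigment can surpass acid-precipitated material, although evidence is scant and sizes unmeasured.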